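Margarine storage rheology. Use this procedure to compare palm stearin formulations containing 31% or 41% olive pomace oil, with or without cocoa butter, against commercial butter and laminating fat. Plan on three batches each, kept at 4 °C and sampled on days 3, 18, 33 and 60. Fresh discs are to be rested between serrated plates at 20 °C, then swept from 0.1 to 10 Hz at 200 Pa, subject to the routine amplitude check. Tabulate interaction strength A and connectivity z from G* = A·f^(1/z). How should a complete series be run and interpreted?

We can start by converting stress to strain. For a rough modulus of 1 MPa, 200 Pa gives 0.02%, against a typical linear limit for fats of around 0.01–0.1%. A sample ten times softer would reach 0.2%, but the amplitude check would reveal that and we would lower the stress.

Next, could one power law fail as the fats age? We would need a substantial relaxation within our window, at timescales of roughly 0.02–2 seconds. At 20 °C, palm stearin retains a crystal network with broadly distributed relaxation times, as do the reference fats. With a plausible exponent of 0.05–0.15, G* rises smoothly by about 1.3- to 2-fold over two decades. Ageing should shift the height and slope of this line much more than it bends it, and the residuals will show any exception.

Could warming distort that slope? A 10% drift during the sweep would shift the exponent by about 0.02, which matters. However, heat crosses a 2 mm disc in roughly a minute, and a rest of about 15–30 minutes should let the slower melting and loading recovery settle before a sweep lasting a few minutes.

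We can therefore run the series as planned. Four formulations and two references, with three batches at four ages, give 72 batch-by-age samples. We cut fresh discs, keep loading consistent, rest them until G′ is steady, confirm linearity for each material and age, and sweep. Regressing log G* on log f gives A as the modulus at 1 Hz and z as the reciprocal slope, which we tabulate with batch variation and fit quality. Higher A means a stiffer network, while higher z means weaker frequency dependence, read as greater connectivity within this model. We expect lower A with 41% oil if it replaces hard fat, and judge cocoa butter and storage effects against both references at 20 °C.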